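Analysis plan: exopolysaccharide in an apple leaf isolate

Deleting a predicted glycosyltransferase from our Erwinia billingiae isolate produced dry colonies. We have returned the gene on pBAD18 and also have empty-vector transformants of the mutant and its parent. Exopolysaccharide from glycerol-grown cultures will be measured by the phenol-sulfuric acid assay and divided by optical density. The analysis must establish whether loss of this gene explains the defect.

Polysaccharide yield can fall with too much enzyme as well as too little, and pBAD18 leakage alone may supply enough. We will therefore analyze uninduced cultures first, then those given 0.2% arabinose, all glucose-free and harvested at matched growth phase. Within each condition, percent rescue is 100 × (mutant with gene − vector mutant)/(vector parent − vector mutant). Reproducible uninduced rescue will count as complementation regardless of the induced result. We will also induce the construct in the parent. If its yield or growth falls below its vector control, failed rescue at that dose will be classed as uninformative.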